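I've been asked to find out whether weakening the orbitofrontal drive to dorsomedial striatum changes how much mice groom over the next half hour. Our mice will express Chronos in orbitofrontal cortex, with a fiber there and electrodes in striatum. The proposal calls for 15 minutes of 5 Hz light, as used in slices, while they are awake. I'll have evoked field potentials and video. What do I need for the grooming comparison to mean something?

I could easily conclude that weakening this input doesn't affect grooming without ever having weakened it. In awake mice, one such 5 Hz session leaves the striatal response near control levels, as does 400-pulse theta-burst with 50 Hz bursts. The reason is unsettled.

Sustained 60 Hz strongly depresses the response, so I want two five-minute blocks, 14 minutes apart. I'll give 15 ms test pulses at 0.2 Hz for 30 minutes before and after, filming throughout. Controls will spend equal time connected and get test pulses alone.

Labs get different results, and related protocols do work in other pathways in awake mice, so I need to confirm the change here. I'll average each mouse's electrodes, calculate its change from baseline, and put a confidence interval on the difference between groups.

Even clear depression could reflect less excitable cortex or less responsive opsin. I shouldn't attribute any grooming effect to synapses without examining evoked cortical spiking.

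I'll rewrite the proposal around 60 Hz and interpret the videos once the depression is confirmed.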